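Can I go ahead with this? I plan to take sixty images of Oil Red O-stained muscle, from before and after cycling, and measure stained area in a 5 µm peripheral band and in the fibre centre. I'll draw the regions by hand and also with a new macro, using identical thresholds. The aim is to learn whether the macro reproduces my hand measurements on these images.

Best answer: Yes. Splitting a signal by location does invite caution, since a method that responds unevenly from place to place can create a false pattern. Oil Red O tends to overweight the fibre edge, possibly through membrane staining and hidden droplets, and can make widespread triglyceride loss look peripheral.

To mislead you, though, that distortion has to be taken as a statement about the muscle. You're asking whether two ways of drawing regions give the same numbers from the same pixels. The skew may well be there, but both receive it, and their agreement is measured directly.

Keep your stain. Trace the fibres without seeing the macro's output, calculate 100 × stained area / region area both ways, and plot the differences against the means for each region.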